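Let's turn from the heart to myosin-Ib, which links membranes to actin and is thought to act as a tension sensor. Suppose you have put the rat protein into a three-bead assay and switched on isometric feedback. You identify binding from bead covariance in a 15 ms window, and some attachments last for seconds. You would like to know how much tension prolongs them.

Now, a single momentary rise in covariance could cut one of those long attachments in half, even if you insist on a full return to the unbound value. Cardiac myosin shows such rises under feedback. For this motor, you'll have to check your traces.

Watch the motor bead during each apparent break. If its force never returns to baseline and the break is under 30 ms, meaning two windows, treat both sides as one attachment. Make those repairs first, then apply your duration cutoff and measure. Both halves would pass that cutoff unnoticed.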